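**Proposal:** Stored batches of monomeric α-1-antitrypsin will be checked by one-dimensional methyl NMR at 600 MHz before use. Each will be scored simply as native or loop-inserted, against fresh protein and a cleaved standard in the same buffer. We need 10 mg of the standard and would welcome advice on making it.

**Review:** A cleaved standard carries the marks of its preparation, and these can be misread as features of the sample. Glu-C, for example, cuts at P5–P4 and shortens the inserted strand by four residues, moving some methyl peaks by up to 0.3 ppm. In a detailed polymer comparison those shifts look polymer-specific, which justifies a wasteful chymotrypsin digest at P1–P1′.

That mistake requires someone to interpret local differences between two inserted forms. You will only score native against inserted, a rearrangement that changes peaks throughout the protein and is obvious with either cut.

Use Glu-C, which escapes trapping and so spares your protein. Digest until SDS-PAGE shows complete cleavage, purify by anion exchange, and record the standard in your batch buffer.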